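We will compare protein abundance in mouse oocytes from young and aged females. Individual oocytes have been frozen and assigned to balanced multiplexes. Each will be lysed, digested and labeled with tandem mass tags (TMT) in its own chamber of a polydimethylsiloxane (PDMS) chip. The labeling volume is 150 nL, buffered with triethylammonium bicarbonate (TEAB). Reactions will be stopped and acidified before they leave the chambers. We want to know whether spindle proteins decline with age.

After one hour of labeling, each chamber will receive 50 nL of 200 mM Tris at pH 8, giving 50 mM, and will be shaken for another hour. We will then add 200 nL of 10% formic acid to reach 5%, pool the samples and desalt on C18.

Tris replaces the customary hydroxylamine because hydroxylamine followed by formic acid can produce bubbles and darken PDMS channels. A bubble could displace an oocyte's digest or block its exit. Tris consumes spare tag through its primary amine and avoids this trouble even with TEAB present. The full hour allows for slow mixing in the chambers.

Since the evidence is qualitative and comes from one platform, we will first photograph a blank chip at each step. Chambers must look as clear after acidification as after labeling. In a spare reaction, we will add unlabeled peptide after the quench and extend the incubation if it acquires tags.

Before comparing ages, we will search with TMT as a variable modification and report fully and partly labeled matches separately.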